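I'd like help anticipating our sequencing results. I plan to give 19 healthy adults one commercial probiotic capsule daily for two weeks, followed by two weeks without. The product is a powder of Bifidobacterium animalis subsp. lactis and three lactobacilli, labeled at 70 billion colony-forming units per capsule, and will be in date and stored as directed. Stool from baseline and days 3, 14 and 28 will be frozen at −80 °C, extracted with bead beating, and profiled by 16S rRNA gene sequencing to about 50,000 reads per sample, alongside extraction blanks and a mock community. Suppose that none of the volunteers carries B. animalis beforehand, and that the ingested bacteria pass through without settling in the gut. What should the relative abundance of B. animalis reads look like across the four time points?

Let's imagine that we finish with clean blanks and an accurate mock community, yet see no B. animalis during dosing. Working backwards, those controls vouch for extraction and sequencing, but they can't tell us what was in the capsule or how heavily the gut diluted it.

Could the capsules have held fewer live cells than labeled? Some death in storage is normal, but an in-date, properly stored product should be reasonably near its claim. More importantly, we are sequencing DNA, so dead cells count too, provided their DNA survives transit. To erase the signal we would need roughly a hundredfold shortfall in recoverable genomes, which ordinary loss of viability is very unlikely to produce.

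Could the residents swamp it? We swallow 70 billion cells daily and pass roughly 10 trillion bacteria in stool, so the whole product amounts to around 0.7%. If B. animalis is a quarter to a half of the blend, we get roughly 0.2 to 0.4%, or 100 to 200 reads out of 50,000. Its actual share, losses in transit and 16S copy number could move that severalfold, but we would still detect it in most people.

Finally, transit usually takes one to three days, so a few slow volunteers may still be negative on day 3. Two weeks off the product is ample for clearance without colonization.

We should therefore see a rise, a plateau and a return to zero. B. animalis will be undetectable at baseline, present in most volunteers by day 3, and at a similar or somewhat higher level on day 14, roughly a few tenths of a percent with wide individual variation. It won't keep accumulating, because daily output balances intake. By day 28 it should be undetectable again. The reads during dosing will demonstrate passage, without telling us whether the cells were alive.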